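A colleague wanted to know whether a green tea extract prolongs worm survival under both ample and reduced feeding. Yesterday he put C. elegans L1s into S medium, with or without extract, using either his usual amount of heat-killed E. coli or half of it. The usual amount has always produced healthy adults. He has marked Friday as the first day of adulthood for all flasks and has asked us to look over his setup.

The half-ration flasks may contain no adults on Friday. Unlike live bacteria, heat-killed food can leave so little margin that a twofold dilution arrests larvae as dauers. He should restart with all larvae on the usual amount, then wash the young adults and allocate food levels and extract. This threshold is not well established, so the existing flasks are worth keeping as a pilot, with adults counted daily for a week. Restriction from hatching is acceptable only if nearly all larvae mature on the lower ration, both with and without extract.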